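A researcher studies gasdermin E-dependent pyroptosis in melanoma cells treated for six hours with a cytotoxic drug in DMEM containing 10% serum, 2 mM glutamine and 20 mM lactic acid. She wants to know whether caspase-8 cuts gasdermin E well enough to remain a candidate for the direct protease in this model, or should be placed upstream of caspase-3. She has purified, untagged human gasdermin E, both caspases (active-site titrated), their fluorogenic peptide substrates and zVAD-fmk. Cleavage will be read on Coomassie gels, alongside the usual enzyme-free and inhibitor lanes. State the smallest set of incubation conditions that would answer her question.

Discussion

The useful quantity is the rate at which caspase-8 produces the roughly 30 kDa gasdermin E fragment relative to caspase-3. Active-site titration permits equal dosing, and untagged substrate removes any concern about cutting in a linker. A single long incubation could make a poor enzyme resemble a good one, but withdrawing timed samples solves that without adding reactions.

Weak cleavage would be harder to interpret. Caspase-8 can lose activity as its dimers dissociate on dilution, so intact gasdermin E might reflect a failing enzyme. Its peptide substrate can settle that using the same mixtures. Serum and glutamine need no counterparts in the tube, because serum proteins remain outside the cytosol and glutamine has no expected effect on either protease.

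Lactic acid is different, because lactate enters cells together with protons. The bicarbonate in DMEM will absorb much of a 20 mM load, so the extent of acidification is uncertain, but dying cells also tend to acidify. Lower pH can affect the two caspases unequally and alter the charge or accessibility of the cleavage loop. Failure at pH 7.4 alone could therefore exclude an enzyme that competes adequately in these cells. This is only a risk, but it bears directly on the conclusion she wants.

She should run four reactions: each caspase at pH 7.4 and at about pH 6.5, in otherwise matched reducing buffers at 37 °C. Suitable starting concentrations are 5 µM gasdermin E and 50 nM enzyme, sampled at 10 minutes, one hour and six hours, alongside her planned control lanes. The one added check is peptide activity at each pH, at the start and end.

Cleavage within roughly tenfold of the caspase-3 rate at either pH keeps caspase-8 a candidate, without proving its role in cells. If active caspase-8 barely cuts at both values while caspase-3 succeeds, she can reject a direct role with good confidence and adopt the upstream placement as her working model.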